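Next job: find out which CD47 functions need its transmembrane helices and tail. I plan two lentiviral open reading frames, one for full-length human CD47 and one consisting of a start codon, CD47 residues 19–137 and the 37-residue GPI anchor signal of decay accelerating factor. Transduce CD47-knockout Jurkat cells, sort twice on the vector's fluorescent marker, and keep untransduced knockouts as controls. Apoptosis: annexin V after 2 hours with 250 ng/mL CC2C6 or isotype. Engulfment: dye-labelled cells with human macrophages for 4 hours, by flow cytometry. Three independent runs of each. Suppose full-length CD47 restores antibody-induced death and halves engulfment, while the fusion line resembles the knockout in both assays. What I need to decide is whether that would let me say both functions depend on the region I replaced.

Your comparison depends on the fusion reaching the surface, so follow its route. CD47 residues 1–18 are the signal peptide, and your construct replaces them with only a start codon. The DAF sequence cannot substitute, because GPI attachment happens inside the endoplasmic reticulum, which the protein must first enter. GPI-anchored Ig domains generally traffic well, but this roughly 17 kDa product should remain cytosolic, unglycosylated and unanchored, and probably be degraded.

Could a trickle suffice? Jurkat cells normally carry roughly tens of thousands of CD47 molecules or more, and I would expect protection from engulfment to need thousands, against essentially none here. Your 250 ng/mL CC2C6 is about 1.7 nM, or roughly a million antibodies per cell at a million cells per mL, but it has nothing to bind. Longer incubation won't help, and sorting twice only selects for the fluorescent marker.

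Even a corrected fusion loses the disulfide linking the Ig domain to the membrane-spanning region, which supports SIRPα binding and may affect antibody recognition. That is secondary now, but needs checking afterwards.

So no, the fusion would resemble the knockout whether or not either function needs the replaced region. Rebuild it with residues 1–137 ahead of the DAF signal, preserving cleavage before Gln19, whose conversion to pyroglutamate matters for SIRPα and CC2C6 binding. Sort for surface levels matching full-length CD47 using an antibody such as B6H12, confirm release by PI-PLC, and check CC2C6 and SIRPα binding before repeating both assays.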